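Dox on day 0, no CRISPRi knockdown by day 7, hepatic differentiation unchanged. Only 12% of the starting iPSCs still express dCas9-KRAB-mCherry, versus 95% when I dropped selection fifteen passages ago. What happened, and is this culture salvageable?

The transgene almost certainly silenced off selection, or nonexpressing cells took over. With only 12% expressing, bulk knockdown would be invisible, so this differentiation says nothing about your gene.

- Your best option is to thaw an early vial, maintain selection and bank plenty.
- If you have none, reselect or sort mCherry-positive cells into ROCK inhibitor, after 48 hours of dox if mCherry is inducible. That often works, but check the karyotype and watch for resilencing.
- If expression keeps falling, rebuild at CLYBL or with a UCOE-containing vector.

Before repeating, confirm over 90% mCherry with fresh dox and knockdown by qPCR. Start dox three to four days before differentiation and keep it on, checking mCherry at each stage, because Tet promoters often become harder to induce as cells differentiate.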